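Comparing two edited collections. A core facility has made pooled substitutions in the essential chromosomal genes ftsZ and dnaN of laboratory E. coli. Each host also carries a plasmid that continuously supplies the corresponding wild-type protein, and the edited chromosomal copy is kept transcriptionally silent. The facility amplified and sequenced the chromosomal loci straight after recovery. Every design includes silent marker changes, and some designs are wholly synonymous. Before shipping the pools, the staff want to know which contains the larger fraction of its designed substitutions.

Use the recovery sample, and calculate the detected fraction in the ordinary way.

An early sample can mislead when cells depend on the edited gene and presence is taken to mean function. Defective variants then outlast recovery and fade at a pace peculiar to each gene. Such an experiment needs about 15 further generations, or more, until losses have levelled off in every library.

Here, however, the plasmid supplies the protein and the edited copy is silent. A ruinous substitution leaves its cell as healthy as a harmless one does. There is no backlog of failing cells to clear, and extra passages would cost time while risking the chance loss of rare clones. Proceed as follows.

1. Count a read only if it contains both the intended substitution and its silent markers. A sequencing error seldom produces that combination.
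2. Bring the libraries to comparable numbers of edited reads per designed variant, subsampling if needed. Otherwise, the more deeply sequenced pool will look more complete.
3. Apply the same detection threshold to both pools, such as ten reads.
4. Divide the number of substitutions detected by the number designed for that gene.
5. Calculate the same fraction for the synonymous designs. With no selection on the protein, the two fractions should be broadly similar, and a large gap suggests a problem with synthesis, editing or read assignment.
6. Compare the genes, reporting depth and threshold with each fraction. Consult independently built pools, if available, before making much of a small difference.

The result tells the facility how complete each collection is, which is what it needs before shipping. Label it as library coverage, since survival in these hosts says nothing about whether a variant protein works.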